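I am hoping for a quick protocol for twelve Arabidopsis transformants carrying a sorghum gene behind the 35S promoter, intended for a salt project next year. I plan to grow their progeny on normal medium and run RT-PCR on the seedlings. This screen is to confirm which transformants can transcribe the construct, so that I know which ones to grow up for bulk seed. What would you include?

Normal medium is right for this job. Stressed samples become necessary when you interpret a tolerance assay, because a 35S-driven transcript can decline on salt and leave a negative result inconclusive. Your screen only decides which transformants to propagate, and no claim about tolerance rests on it.

1. Grow progeny of each transformant on normal medium, with wild type alongside.
2. Pool several seedlings from each family, extract RNA and treat it with DNase.
3. Make cDNA, and prepare a matching reaction without reverse transcriptase for each sample.
4. Amplify with transgene-specific primers and, separately, with primers for a reference gene. Include a water control.
5. Score a family as positive when it gives a transgene product of the expected size that is absent from wild type, water and its own reaction without reverse transcriptase. Repeat any sample whose reference fails.

Record the results as expression in unstressed seedlings, keep the independent families separate, and go ahead with bulking seed from the positive ones.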